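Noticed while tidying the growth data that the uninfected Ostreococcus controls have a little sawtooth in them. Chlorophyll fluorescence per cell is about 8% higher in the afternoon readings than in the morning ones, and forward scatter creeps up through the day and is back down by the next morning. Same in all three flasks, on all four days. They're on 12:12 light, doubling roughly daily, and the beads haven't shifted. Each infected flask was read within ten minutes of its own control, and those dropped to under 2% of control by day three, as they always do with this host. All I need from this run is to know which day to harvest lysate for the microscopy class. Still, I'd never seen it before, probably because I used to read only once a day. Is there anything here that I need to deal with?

No, there is nothing to fix. That sawtooth is the normal daily cycle of Ostreococcus on 12:12 light. The cells grow and build up chlorophyll during the day, then divide around dusk and into the night, so they are smaller again by morning. Reading once a day would have hidden it. The steady beads argue against instrument drift, and your paired readings cancel out the time of day, which is tiny beside a drop of more than 98% anyway.

Harvest on day three. Spin out the debris at about 3,000 g for 10 to 15 minutes, pass the supernatant through a 0.45 µm filter and keep it at 4 °C in the dark, ideally for no more than a week or two before the class. If the students will be staining particles with SYBR, try one slide beforehand to choose the dilution, and have some uninfected culture ready for comparison.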